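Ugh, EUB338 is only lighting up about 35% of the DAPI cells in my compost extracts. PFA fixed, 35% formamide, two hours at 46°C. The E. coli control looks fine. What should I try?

My first suspicion is that many of those cells are dim or impermeable. Compost is full of slow growers, spores and Gram-positives, so 35% is not unusual, and E. coli only shows that the probe and buffers work. I'd consider these causes, in order:

- PFA-fixed Firmicutes and Actinobacteria often exclude probe, and both abound in hot compost. Try lysozyme at 10 mg/ml in Tris-EDTA for 15, 30 and 60 minutes at 37°C, and fix a fresh portion in 50% ethanol without PFA.
- Cells with few ribosomes disappear against humic background. Use Cy3 or Cy5, ideally double labelled, and hybridize overnight in a well-sealed humid chamber. Dropping to 20% formamide, with 225 mM NaCl in the wash, may also help.
- The DAPI count may include debris and spores. Check shapes in phase contrast, and clean up dirty extracts by pyrophosphate dispersion and a Nycodenz cushion, accepting some cell loss.
- EUB338 misses many Planctomycetes and Verrucomicrobia, as well as archaea. Use an equimolar mix of EUB338 I, II and III, with ARCH915 separately.

The quickest test is to run one extract with the probe mix, with and without lysozyme, for two hours and overnight. Include NON338 with the same dye to set your threshold, and count at least 500 DAPI cells per condition. A jump with lysozyme points to cell walls, while a gain overnight suggests weak signal or slow probe access. Watch the DAPI count per field too, because lysing cells can shift the percentage misleadingly. A thin coat of 0.1% low-melting agarose helps keep them in place.

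If you're still below about half, move to CARD-FISH, keeping the lysozyme and quenching endogenous peroxidases with 0.15% hydrogen peroxide in methanol for 30 minutes. Mature spores will mostly stay dark even then, so I'd be happy with 70 to 80%.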